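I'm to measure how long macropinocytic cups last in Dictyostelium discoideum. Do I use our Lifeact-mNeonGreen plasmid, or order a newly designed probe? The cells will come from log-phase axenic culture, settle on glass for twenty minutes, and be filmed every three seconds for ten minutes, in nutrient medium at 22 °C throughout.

The fluorophore comes last in this fusion, which gives me pause. An uncovered end can mark a protein for disposal when a cell switches to a new way of life. In this organism, mNeonGreen with its C-terminus free can go largely dark by the slug stage, probably through degradation. Not every lab finds that, so on a slug project I'd check it, and favor putting mNeonGreen first or using the yellow protein Achilles.

But that loss comes with development, and development takes hours of starvation. Mine are fed from flask to final frame, and the whole session lasts half an hour. In growing cells, Lifeact works with mNeonGreen at either end.

A new probe would therefore buy me nothing. I'll use the plasmid we have and time each cup from appearance to closure.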